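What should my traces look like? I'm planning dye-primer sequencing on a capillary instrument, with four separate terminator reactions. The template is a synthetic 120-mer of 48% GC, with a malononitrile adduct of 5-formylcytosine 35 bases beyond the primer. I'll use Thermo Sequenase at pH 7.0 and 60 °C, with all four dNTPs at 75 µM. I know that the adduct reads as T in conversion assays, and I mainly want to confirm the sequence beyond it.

Best answer: Your method takes every chain end as evidence of a terminator, yet the chains must cross an unusual site where more than one substrate fits. If one of the possible additions itself halts growth, ends appear there whichever terminator is present, and they become commoner as that substrate's share rises.

With this enzyme at neutral pH, both A and G go in opposite the adduct, and A causes a pause, T-like reading notwithstanding. Your mix should give A a sizeable share of the insertions. I would therefore expect peaks in all four reactions around base 35, followed by weaker signal in the very region you want. It could easily pass for secondary structure. This is an extrapolation, as the evidence comes from a few templates of about 50 bases.

To find out, include a reaction with no terminator, in which pausing should still leave peaks at that spot. For cleaner read-through, steer the enzyme towards G with 37.5 µM dATP and 150 µM dGTP, keeping dCTP and dTTP at 75 µM. Start the separate tubes at 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP. Then repeat the terminator-free reaction with the new mix, and check that the cluster has shrunk relative to the full-length peak.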